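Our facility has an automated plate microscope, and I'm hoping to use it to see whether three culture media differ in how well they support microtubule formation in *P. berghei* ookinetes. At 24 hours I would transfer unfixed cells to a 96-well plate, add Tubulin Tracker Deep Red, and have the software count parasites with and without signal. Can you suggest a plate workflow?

Signal depends on dye getting through the mature ookinete's membrane, which admits little, so normal cells from every medium could score as negative. Before plating, treat with 250 µg/mL lysophosphatidylcholine for 2 minutes, wash, and stain, adding anti-P25 so the software finds parasites independently. Outcomes differ among labs, so give your first plate matched untreated wells and a 4-hour positive control, and omit treatment thereafter if untreated ookinetes label. Since only some treated cells stain, report the counts as fractions labeled, and confirm differences by fixed-cell immunofluorescence before choosing a medium.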